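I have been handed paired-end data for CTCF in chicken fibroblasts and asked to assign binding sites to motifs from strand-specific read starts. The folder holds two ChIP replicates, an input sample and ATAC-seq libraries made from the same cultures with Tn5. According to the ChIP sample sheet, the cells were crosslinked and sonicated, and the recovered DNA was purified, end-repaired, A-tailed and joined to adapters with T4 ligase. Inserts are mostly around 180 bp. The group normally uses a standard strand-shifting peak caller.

The key step is to estimate the distance d between the forward and reverse lobes at strong, isolated CTCF motifs, then shift each strand's starts inward by d/2. The group's usual caller works this way, and I will use it.

I would hesitate if the ChIP libraries had been tagmented on the beads. That can put both strands' starts on both sides of a site and favor long fragments, which undermines the shift. Here, though, the adapters went onto purified sonicated ends. Tn5 touched only the separate ATAC-seq samples. The ChIP read starts should therefore bracket the crosslink, and there is no reason to remake libraries or switch to coverage summits.

I will make the routine strand plots at 200 bp and 2 kb, expecting forward starts on the left and reverse starts on the right, up to about one insert length apart. Then I will shift, smooth and call summits against the input. Summit-to-motif distances and replicate agreement will set my assignment tolerance, and I will list closer candidates as unresolved.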